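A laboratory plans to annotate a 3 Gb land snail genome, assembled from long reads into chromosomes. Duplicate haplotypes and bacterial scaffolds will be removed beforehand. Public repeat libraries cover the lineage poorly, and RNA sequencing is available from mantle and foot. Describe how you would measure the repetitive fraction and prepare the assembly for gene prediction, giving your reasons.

Model answer: Contamination is the usual worry, since foreign DNA distorts the denominator, but bacterial scaffolds will already have been removed.

The harder problem is that "repetitive" covers several forms, and a method good at finding one can overlook another without any sign of failure. In mixed rat brain cultures, for example, the stain IB4 lights up round microglia but can leave branched ones lost in the background, so it undercounts the population.

The customary tools, RepeatModeler and RepeatMasker, are similarly selective. Interspersed elements and short tandem units stand out like the round cells, whereas long satellite arrays, which long reads can preserve, may be missed. Used alone, these tools can omit most tandem sequence, understating the total and leaving it unmasked.

I would therefore build a RepeatModeler library with LTR discovery, run RepeatMasker, and hardmask the interspersed repeats in a working copy. On that copy I would run standalone Tandem Repeats Finder with a maximum period of 500, testing 2000 on one chromosome. Because one array is often reported at several periods, I would merge the hits before taking their union with the RepeatMasker intervals.

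The repetitive fraction is that union's length divided by assembly length. I would list the added tandem bases separately, and give class percentages as ranges across two pipelines, since matching totals do not guarantee matching classifications. Finally, I would apply the whole union to the original assembly with `bedtools maskfasta -soft`.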